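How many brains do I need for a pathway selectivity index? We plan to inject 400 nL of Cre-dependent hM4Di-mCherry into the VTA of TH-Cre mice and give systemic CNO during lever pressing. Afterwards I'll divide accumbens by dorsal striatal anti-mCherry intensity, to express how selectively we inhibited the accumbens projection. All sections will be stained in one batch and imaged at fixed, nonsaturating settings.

Best answer: Batch variation would usually be the concern, but your single staining run takes care of it.

Before choosing n, notice that your index counts a protein that axons carry as though it counted the axons. If some branches receive less cargo, they are undercounted in every animal, and replication only tightens the error bars around a biased value.

Dorsal axons with little receptor would drop out of your denominator, although CNO at their cell bodies could still reduce their output. The index would overstate selectivity.

hM4Di-mCherry can indeed cover less striatum than unfused mCherry, despite amplification and similar somatic expression, probably through differences in trafficking. Faint dorsal signal doesn't mean that few dorsal projections were exposed, and there is no correction factor.

Spend your animals on a distinguishable cell-filling reporter co-expressed with the receptor. Check that both label similar cell bodies, look for nigral spread, and base your sample size on pilot variation in the filler. Call that ratio projection density, and the mCherry ratio receptor distribution.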